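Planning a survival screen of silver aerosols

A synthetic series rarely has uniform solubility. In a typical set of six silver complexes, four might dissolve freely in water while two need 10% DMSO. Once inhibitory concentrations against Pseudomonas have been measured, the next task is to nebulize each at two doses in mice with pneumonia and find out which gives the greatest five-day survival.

The four soluble complexes should stay in sterile water. Moving them into 10% DMSO for consistency risks losing most or all of their high-dose benefit, so that more drug appears to protect less. A DMSO sham cannot correct this, because the loss seems to arise from solvent and drug acting together.

Reserve DMSO, at the lowest workable shared percentage, for the two complexes that need it, and run an infected sham for each vehicle at the same time. Connect the two sets through bridging arms that receive the soluble complexes in DMSO. Cover both doses where possible, and give up the low-dose bridges first.

At each dose, calculate the following with its confidence interval:

Interaction = (treated survival in DMSO − DMSO sham survival) − (treated survival in water − water sham survival).

A meaningful interaction confines rankings to a single vehicle, and a wide interval leaves the question open. The evidence for this effect is narrow and its mechanism unsettled, so rely on your own bridges to judge its size.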